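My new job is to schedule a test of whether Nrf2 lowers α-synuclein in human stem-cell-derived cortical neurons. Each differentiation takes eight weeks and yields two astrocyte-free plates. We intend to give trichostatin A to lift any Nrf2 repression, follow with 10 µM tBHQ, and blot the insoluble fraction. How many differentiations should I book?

Any replicate count assumes an effect size, and ours depends on a reagent that could push the measurement both ways. When a treatment's side effect opposes its intended effect, repetition just gives a more precise estimate of whatever is left over.

In mouse cortical neurons, little is left. Even after de-repression, 10 µM tBHQ can turn on Nrf2 targets without lowering α-synuclein, perhaps because its own oxidative stress drives aggregation. I can only suspect the same of human neurons, but if it holds I could spend months building a convincing false negative.

The first batch should therefore go to comparing activators for neuronal stress at equal Nrf2 activation. I'll try tBHQ at 1, 10 and 50 µM and CDDO-TFEA at 5, 50 and 250 nM for 8 hours, match them by Srxn1 induction in separate human astrocytes, and measure Jun in the neurons, with survival at 24–48 hours. In mouse cultures nanomolar CDDO-TFEA wins, and lowers α-synuclein after de-repression, but our window may differ. I'll take an effective dose that leaves Jun and survival alone, pilot it after trichostatin A with an Nqo1 check, and book the remaining differentiations from the variability in that pilot.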